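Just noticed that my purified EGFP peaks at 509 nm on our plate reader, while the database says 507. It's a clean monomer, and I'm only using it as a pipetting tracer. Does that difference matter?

No, that doesn't matter. EGFP's emission peak is broad, and published values commonly fall between 507 and 511 nm. A 2 nm difference is well within what a plate reader's wavelength calibration, bandwidth and detector response can produce.

Carry on with excitation around 480 nm and emission around 520 nm, or a standard fluorescein filter set, and keep the gain fixed. Dilute in buffer at pH 7.5 to 8 with about 0.1% BSA, since EGFP sticking to tips and wells can look like pipetting error.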